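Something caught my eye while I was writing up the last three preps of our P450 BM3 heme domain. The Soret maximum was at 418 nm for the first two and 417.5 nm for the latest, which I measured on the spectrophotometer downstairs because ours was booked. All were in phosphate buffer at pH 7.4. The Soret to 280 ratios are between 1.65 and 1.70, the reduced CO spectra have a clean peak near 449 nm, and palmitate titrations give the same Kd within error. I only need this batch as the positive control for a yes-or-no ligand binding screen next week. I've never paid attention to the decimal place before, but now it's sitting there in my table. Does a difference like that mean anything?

No, a 0.5 nm difference between two spectrophotometers means nothing here, and the batch is fine for your positive control. Wavelength calibration, bandwidth and sampling interval can each move the reported top of a broad Soret band that much. An instrument recording in 1 nm steps may not even be able to report 417.5.

Your other measurements are more informative. The consistent Soret to 280 ratios show comparable purity and heme loading, the clean 449 nm CO peak shows intact thiolate ligation, and the unchanged palmitate Kd demonstrates exactly the function you need.

Report all three as 418 nm, or keep the measured value and note the different instrument. There is no need to remeasure. For next week's screen, read each baseline and its ligand spectrum on the same instrument, and look for the usual palmitate shift toward 390 nm.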